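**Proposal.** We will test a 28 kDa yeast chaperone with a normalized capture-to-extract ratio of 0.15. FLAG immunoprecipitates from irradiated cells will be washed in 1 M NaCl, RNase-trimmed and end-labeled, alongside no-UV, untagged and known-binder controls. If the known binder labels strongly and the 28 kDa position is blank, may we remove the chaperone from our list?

**Review.** Many readers would suspect a dead kinase, but the labeled positive control disposes of that. My concern is that the candidate has only one permitted way to succeed. A test tailored to ordinary positives fails repeatedly on the exceptional ones. In studies of parent-specific DNA methylation, for instance, counting only sites within catalogue coordinates can miss real changes just next door.

Your coordinates are "28 kDa". A ratio of 0.15 could mean that all copies bind feebly, or that a few bind well and perhaps migrate elsewhere. The latter has limited precedent, but would lead you to strike off a real binder.

So no, and even the main form may bind RNA that crosslinks or labels badly. Please overlay the full radioactive image on long and short FLAG exposures of the same membrane. Before attributing any band to a contaminant, look for a FLAG species beneath it, and quantify each match against its own unsaturated signal. Claim a subpopulation only if its label depends on UV and the tag, and cleavage in the extract is excluded. The no-UV lane cannot exclude that, so add a lysate time course with and without protease inhibitors, above all for bands below 28 kDa.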